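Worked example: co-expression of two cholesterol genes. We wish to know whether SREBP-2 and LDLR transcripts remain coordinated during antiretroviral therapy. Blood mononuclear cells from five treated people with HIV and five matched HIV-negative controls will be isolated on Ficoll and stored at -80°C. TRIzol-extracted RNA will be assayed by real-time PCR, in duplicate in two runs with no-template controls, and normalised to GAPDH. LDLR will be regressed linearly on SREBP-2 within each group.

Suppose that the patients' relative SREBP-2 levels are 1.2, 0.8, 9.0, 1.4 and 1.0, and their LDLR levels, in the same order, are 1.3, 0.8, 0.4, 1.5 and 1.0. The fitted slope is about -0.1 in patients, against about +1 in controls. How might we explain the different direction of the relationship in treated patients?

A least-squares line is pulled hardest by points far from the mean on the horizontal axis, so with five people, one extreme value can set the slope. Here, four patients have SREBP-2 levels between 0.8 and 1.4, while the third has 9.0, together with the lowest LDLR. Without that patient, the slope is +1.2, much like that of the controls. The reversal therefore rests on one sample, and we have no group-wide change of direction to explain.

We should first examine that sample's duplicates, melt curves and raw cycle thresholds in both runs, then repeat the assay on freshly extracted RNA with a no-reverse-transcriptase control and a second reference gene. A GAPDH error alone would move both ratios the same way, so it could not produce both high SREBP-2 and low LDLR. If the values hold, they describe one unusual person whose history deserves a look.

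We report all five points and both fits. The transcripts rise together in four of five patients, and these data do not establish that therapy disrupts their coordination.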